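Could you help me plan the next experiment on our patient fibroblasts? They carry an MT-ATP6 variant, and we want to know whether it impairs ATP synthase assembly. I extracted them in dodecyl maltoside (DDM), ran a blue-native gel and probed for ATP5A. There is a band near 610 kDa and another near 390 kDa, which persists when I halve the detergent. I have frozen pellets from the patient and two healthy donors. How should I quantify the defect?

A 390 kDa band arises when the F1 head travels without the membrane sector, Fo. The two may have been apart in the cell, or Coomassie G-250 may have separated them during your experiment. Halving the DDM left the dye in place, so both explanations survive.

Make high-resolution clear-native PAGE your primary assay.

1. Extract all three lines at one DDM-to-protein ratio, titrating from 1–2.5 g/g.
2. Load 5–10 µg with glycerol and Ponceau S on a 3–12% gel. Allow no Coomassie in samples or buffers.
3. Run at 4°C with 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer to supply the charge. Keep the front on the gel.
4. Blot for ATP5A and divide the 610 kDa signal by the total in its lane. Compare this semi-quantitative fraction between patient and donors, who should show little free F1.

Evidence for the dye effect is qualitative, and only some samples suffer it, so your existing blot cannot be corrected numerically. To check your material, run one extract both ways. F1 seen only with Coomassie suggests an artefact.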